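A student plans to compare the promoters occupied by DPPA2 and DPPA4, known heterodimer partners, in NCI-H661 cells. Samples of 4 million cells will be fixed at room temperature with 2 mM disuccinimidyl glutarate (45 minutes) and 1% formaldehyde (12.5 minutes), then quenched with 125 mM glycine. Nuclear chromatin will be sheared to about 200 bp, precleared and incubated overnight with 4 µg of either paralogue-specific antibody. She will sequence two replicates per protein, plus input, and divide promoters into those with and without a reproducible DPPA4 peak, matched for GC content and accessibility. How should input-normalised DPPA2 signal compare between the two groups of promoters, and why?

Let's follow a DPPA2 molecule from its promoter to the read count. If it sits there with DPPA4, the glutarate links the partners and formaldehyde ties them to chromatin. Could nearly an hour of fixation also trap passing contacts? It could, but those should mainly track accessibility, which we have matched. To create the contrast, they would have to strongly favour DPPA4 promoters over equally open ones, which itself implies selective recruitment. We just cannot infer residence time.

Next we isolate nuclei and shear, losing soluble protein and some poorly solubilised chromatin. Those losses should be similar between matched groups, and 200 bp fragments keep the partners together. At the antibody step, masked epitopes cost us yield, while paralogue specificity keeps us from pulling down DPPA4 directly. Finally, washing and amplification lose or favour certain fragments, but input normalisation and GC matching absorb most of the bias in DNA representation.

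So we expect clearly higher DPPA2 signal at promoters with a reproducible DPPA4 peak, probably rising with DPPA4 peak strength, because the two bind chromatin as a heterodimer. The other group should sit mostly near background, with some overlap from weak shared sites that missed the DPPA4 threshold.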